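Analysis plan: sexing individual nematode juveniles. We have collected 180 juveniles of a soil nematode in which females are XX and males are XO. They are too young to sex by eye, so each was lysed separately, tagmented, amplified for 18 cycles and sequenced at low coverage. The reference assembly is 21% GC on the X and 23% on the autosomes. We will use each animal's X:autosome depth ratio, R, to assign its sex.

We will establish the female ratio before calling any animal. PCR can under-represent very AT-rich fragments, and a two-point GC deficit may cost the X about a third of its depth. Females would then fall below the obvious cutoff of 0.75 and be called male.

1. Prepare replicate libraries from known females carrying no embryos. Match the juveniles' DNA input, polymerase, cycle number, platform and mapping filters.
2. Take their mean X:autosome ratio as the baseline, b, and record its spread.
3. Calculate R/b for every juvenile. Call values near 1 female and values near 0.5 male, leaving intermediate animals unassigned.
4. Confirm that the corrected ratios hold steady across GC bins and X scaffolds.

If b were 0.70, for example, females would have raw ratios near 0.70 and males near 0.35.

Evidence for this bias is limited and differs between laboratories, so our controls will decide whether it applies here. They will also capture mapping or assembly effects that a GC model alone could miss.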